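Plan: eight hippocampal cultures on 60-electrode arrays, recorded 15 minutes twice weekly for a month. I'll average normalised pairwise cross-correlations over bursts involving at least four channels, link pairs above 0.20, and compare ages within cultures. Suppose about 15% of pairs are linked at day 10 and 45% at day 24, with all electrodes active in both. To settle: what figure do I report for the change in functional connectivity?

Sixty electrodes give 1,770 pairs, so you are going from about 266 links to about 797. Because every electrode is active at both ages, recruitment of previously silent channels does not explain the rise.

The 0.20 cutoff is arbitrary, and many pairs sitting just below it could turn a modest shift in correlation into a large change in link count. However, it is the same cutoff at both ages, so the upper part of the distribution really has moved. To reverse the trend at another sensible cutoff, the cumulative distributions would have to cross, which is unlikely with a gap this large during ordinary maturation. Repeating the calculation from 0.10 to 0.30 will show how much the magnitude depends on your choice.

Stronger shared bursts can also raise correlations without new direct connections. That probably contributes, but coordinated bursting is part of functional connectivity as you have defined it. It would matter if you claimed more synapses or pair-specific coupling, for which you would need comparison with spike trains jittered within bursts.

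Handling has its own effects, since fresh medium, evaporation, cooling and carbon dioxide loss can all alter bursting. To produce your result, these would need to differ systematically with age. With consistent feeding intervals, osmolality and settling time, they should mostly add scatter. The coating and electrodes are also the same within each culture, and the twice-weekly series would expose an isolated handling jump.

Report an increase in link density of 30 percentage points, from 15% at day 10 to 45% at day 24, which is threefold at a correlation threshold of 0.20. Give the confidence interval from the eight within-culture differences, and show the threshold sweep and firing rates alongside. Describe it as increased functional connectivity during bursts, with the threshold attached to the figure.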